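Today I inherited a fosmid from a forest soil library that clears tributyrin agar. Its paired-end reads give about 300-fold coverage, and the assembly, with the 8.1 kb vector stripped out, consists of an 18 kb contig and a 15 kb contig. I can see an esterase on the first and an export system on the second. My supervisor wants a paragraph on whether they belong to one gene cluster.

Sharing a clone does not prove that they ever shared a cell. I could have a circle running vector, first contig, vector, second contig, with the identical backbones collapsed during assembly and then deleted. My 33 kb looks normal, but adding two backbones gives 49.2 kb, which lambda still packages. I will restreak, get long reads across each entire backbone into its flanks, and check the resulting circle by digestion. If vector divides the contigs, I will classify each independently. For now, my paragraph will say that linkage is unresolved.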